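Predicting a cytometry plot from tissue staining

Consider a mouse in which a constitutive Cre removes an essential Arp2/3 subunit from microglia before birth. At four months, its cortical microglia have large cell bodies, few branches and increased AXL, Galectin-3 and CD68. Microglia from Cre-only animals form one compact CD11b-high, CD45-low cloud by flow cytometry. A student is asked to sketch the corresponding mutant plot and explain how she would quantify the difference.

The sketch should show two clouds, both in the CD45-low band. One lies near the control position, and the other lies well below it in CD11b intensity.

It is tempting to draw a single cloud that is brighter for both markers, as often occurs in inflammation. However, activation markers can rise while identity markers fall, and developmental Arp2/3 loss affects cells unequally. A CD45 increase belongs in the sketch only if independent evidence supports it.

To quantify the plot, select live, single CD45-positive cells lacking CD3, CD19, Ly6C and Ly6G. Establish background with a fluorescence-minus-one control and survey the complete CD11b distribution. Where two populations resolve, calculate low/(low + high) for each animal and measure both markers within each population.

CD11b loss can be severe enough that most microglia appear unstained in sections. It must therefore be scored against an independent reference, such as IBA1 validated with nuclear PU.1. The proportion in sections does not predict the cytometric fraction, because the assays differ in sensitivity.

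This pattern derives from one knockout model. It should be tested in other developmental deletions and not assumed after adult deletion.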